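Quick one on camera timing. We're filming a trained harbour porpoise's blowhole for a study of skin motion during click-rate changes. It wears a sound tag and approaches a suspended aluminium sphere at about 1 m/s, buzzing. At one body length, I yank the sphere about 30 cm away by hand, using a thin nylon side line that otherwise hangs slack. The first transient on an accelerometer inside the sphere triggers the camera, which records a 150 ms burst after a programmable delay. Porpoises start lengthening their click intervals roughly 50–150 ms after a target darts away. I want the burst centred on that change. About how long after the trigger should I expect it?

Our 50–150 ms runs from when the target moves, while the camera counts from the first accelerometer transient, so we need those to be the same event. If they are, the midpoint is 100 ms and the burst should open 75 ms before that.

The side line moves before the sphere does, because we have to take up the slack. As the line straightens, it tugs on its attachment and swivels the sphere towards the pull, and only then hauls it away. Which of those stages can each observer detect? The accelerometer feels the very first tug. The porpoise gets almost the same echo from a sphere whichever way it faces, and very little from thin nylon, so its reaction probably starts with the real departure. Our two events are separate, and the gap belongs in the delay.

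How long the tightening and swivelling last has to be measured, as the pull distance and swimming speed won't yield it. On this sort of rig it has been found experimentally to be around a tenth of a second, though there is little evidence on how widely that holds. The animal's 50–150 ms follows on top.

Let's expect the change near 200 ms and record from 125 to 275 ms after the trigger. There's a risk our line behaves differently, so on the first few trials we should compare trigger time with the range reversal in the tag's echoes and adjust the delay.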